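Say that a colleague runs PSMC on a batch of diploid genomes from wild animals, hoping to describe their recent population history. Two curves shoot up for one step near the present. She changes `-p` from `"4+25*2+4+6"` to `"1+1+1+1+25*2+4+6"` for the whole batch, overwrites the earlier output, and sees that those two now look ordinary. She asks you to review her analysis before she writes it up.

Whether a PSMC curve has an extreme one-interval peak can depend on how its youngest intervals are grouped. Splitting them is a familiar remedy, but it can also put a peak into a previously smooth curve. That is known from one species, which is reason enough to look for it in this batch. Improvement in two genomes does not vouch for the rest.

She should regenerate the unsplit results, add a run with `"2+2+25*2+4+6"`, and superimpose the three curves for every animal, keeping inputs and other options fixed. Where they agree and have no spike, the default stays. Where a peak appears in only some runs, she should leave it uninterpreted, and she can reasonably display the curve with the least extreme isolated peaks. A peak in all three calls for a look at data quality, and its period stays unresolved unless another method supports it.

My recommendation is to revise the analysis, stating the selection rule and each animal's pattern and including the alternative curves. She should claim only those differences between animals that also appear under a common pattern.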